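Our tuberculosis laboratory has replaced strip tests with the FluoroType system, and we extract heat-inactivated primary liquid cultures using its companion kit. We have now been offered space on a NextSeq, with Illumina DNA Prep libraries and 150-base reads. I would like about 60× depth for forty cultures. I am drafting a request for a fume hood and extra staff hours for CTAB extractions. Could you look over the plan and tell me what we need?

The standard plan is to add CTAB on the grounds that alkaline diagnostic kits denature DNA, while tagmentation requires double strands. Its flaw is that the predicted failure need not occur. Your kit, FluoroLyse, can give good libraries after precipitation and bead clean-up, as can GenoLyse. Nobody has established why enough usable DNA remains. Try the following before you request the hood.

1. Choose several individual cultures, including weakly grown ones. Have a portion of each extracted by CTAB for comparison.
2. Wash the inactivated cells with saline and use DNase to reduce foreign DNA, removing or inactivating it afterwards.
3. Lyse with FluoroLyse according to its instructions, then clear the lysate at 21,000 × g for ten minutes.
4. For every 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Chill at −20°C for one hour and centrifuge for ten minutes at 4°C.
5. Rinse the pellet with 70% ethanol, dry it, and take it up in 20 µL of water. Purify it with 20 µL of AMPure XP beads. Do not assume that crude lysate will work.
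6. Run a PCR for a mycobacterial target of about 600 bp. This is a better screen than yield or absorbance. A poor A260/230 ratio often does no harm after beads, whereas Xpert buffer extracts can look plentiful and still fail, so every reagent needs its own test.
7. Make the libraries, looking for a few ng/µL or more and fragments of around 500 to 600 bp. A positive PCR does not guarantee these.
8. Allow roughly 20× median depth per million reads. Four million per culture should leave some margin over your target.

Adopt the kit if mapping and depth are close to those from CTAB. The supporting evidence is slim, so use your pilot to watch for failures, and validate resistance calls separately before reporting them.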